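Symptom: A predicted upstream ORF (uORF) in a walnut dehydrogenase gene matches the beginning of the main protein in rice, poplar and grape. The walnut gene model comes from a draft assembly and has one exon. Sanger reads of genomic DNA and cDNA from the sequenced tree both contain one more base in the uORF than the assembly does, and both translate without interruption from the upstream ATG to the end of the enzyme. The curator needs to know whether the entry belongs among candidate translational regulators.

The usual first move is to remove the entry as a misannotated piece of the main protein, and here that is correct.

Removal would be premature if the only evidence were fusions in other species. Genes with real regulatory uORFs can make splice variants that join the two ORFs, so about a quarter of homologous transcripts may be fused, even across distant lineages. When both forms exist, you calculate fused / (fused + separate) from at least ten transcripts and, in plants, keep candidates below 0.3.

This walnut gene, however, has no separate uORF to assess. Both DNA and cDNA from the same tree show one continuous reading frame. The assembly dropped a base, which shifted the frame and brought a false stop codon into it. Splicing plays no part in the discrepancy.

To fix the entry, restore the missing base and extend the coding sequence to the upstream ATG. Confirm that the corrected protein aligns with its homologues, attach the Sanger traces to the record, and delete the uORF from the candidates.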